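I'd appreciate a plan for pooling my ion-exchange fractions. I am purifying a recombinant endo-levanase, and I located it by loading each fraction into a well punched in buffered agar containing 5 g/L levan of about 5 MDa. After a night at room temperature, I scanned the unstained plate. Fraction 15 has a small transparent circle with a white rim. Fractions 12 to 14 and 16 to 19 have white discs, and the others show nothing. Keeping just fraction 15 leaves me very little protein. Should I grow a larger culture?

Save fractions 12 to 19 before growing anything, because much of your enzyme may be in them. Partial digestion can make high-molecular-weight levan agar cloudier, even without cells. The likely progression is from unchanged to turbid to clear, so collecting only fractions that clear the agar can throw away active material.

1. Rescore the scan, recording turbid and clear zones separately. Count either as a candidate positive.

2. Prepare control wells with elution buffer spanning the same salt concentrations, and incubate them as before. These will show whether buffer alone changes the agar.

3. Take small plugs from the white discs, their borders, and the centre and rim around fraction 15. Add plugs from distant agar and beside the control wells. Melt them all at 100°C.

4. Spot 0.5 µL of each on a silica thin-layer plate, with levan, fructose, sucrose, 1-kestose and nystose as standards.

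5. Working in a fume hood, develop the plate twice in chloroform, methanol and water at 90:65:15 by volume.

6. Dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heat it at 120°C for 10 minutes.

7. Look for an oligosaccharide ladder that is missing from distant and control plugs, which supports endo-cleavage. Uncut levan remains at the origin. Fructose alone suggests exo-cleavage, although long endo-digestion also builds up fructose and disaccharide. Settle ambiguous fractions with a liquid time course.

8. Measure initial reducing-sugar release for the confirmed fractions, and pool according to those rates and the purity you need. Do not rank them by how transparent their zones are.

The evidence for these appearances is limited to one enzyme and one levan, and the dose needed for clearing is unknown. Check this plate by chromatography before adopting a visual rule for later columns.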